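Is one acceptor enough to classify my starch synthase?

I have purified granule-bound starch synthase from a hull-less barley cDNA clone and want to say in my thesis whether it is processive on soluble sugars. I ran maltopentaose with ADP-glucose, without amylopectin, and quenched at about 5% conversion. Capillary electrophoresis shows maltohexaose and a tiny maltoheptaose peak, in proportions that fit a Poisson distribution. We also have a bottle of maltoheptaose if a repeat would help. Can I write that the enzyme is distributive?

The usual test fits one acceptor's products to Poisson statistics, but it assumes that rate and mechanism stay the same as chains grow. The barley enzyme looks distributive on short chains, accumulates DP7 (seven glucose units), and appears processive from about DP8, where activity roughly triples. Your products never got that far. Repeating with DP7 alone risks the opposite error: at conversion x, products reacting r times faster are extended again in a proportion of about rx/2, even with release after every step.

1. Measure initial rates on every length available, using coupled ADP detection with 10 mM acceptor and 1 mM ADP-glucose. Locate any jump.

2. Most importantly, choose an acceptor at or above that jump, probably DP8 to DP10. Run maltotriose beside it, and use soluble starch synthase I as a distributive control.

3. Start with 5 mM acceptor and 7.5 mM ADP-glucose. Sample from a few percent conversion onward, allowing hours for maltotriose products to cross the threshold. Discard samples taken after donor depletion, when ADP can drive reversal. Growing peaks shorter than the acceptor are a warning.

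4. Simulate dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), with molar concentrations c and relative rates k measured at subsaturating acceptor. Hold k constant beyond your longest acceptor, then vary it. Compare both reactions with the model at equal glucose incorporation.

5. Look for a long tail appearing while the acceptor still exceeds its first product. Distributive growth at similar rates gives a moving bell shape.

6. For the long acceptor, extrapolate the fraction of products with multiple additions to zero conversion. A positive intercept supports processivity, whereas a tail alone could reflect faster distributive extension.

For now, write "appears distributive on maltopentaose". The DP8 threshold rests on one enzyme's product profiles, without direct evidence of retention, so check it and report each length separately.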